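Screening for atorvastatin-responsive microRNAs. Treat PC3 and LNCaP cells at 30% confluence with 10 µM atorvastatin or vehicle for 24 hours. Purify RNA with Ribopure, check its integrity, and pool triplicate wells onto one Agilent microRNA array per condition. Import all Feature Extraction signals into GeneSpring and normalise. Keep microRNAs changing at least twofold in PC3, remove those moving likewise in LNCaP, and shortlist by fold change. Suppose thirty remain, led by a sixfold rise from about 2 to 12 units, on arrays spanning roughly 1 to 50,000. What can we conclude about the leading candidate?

An Agilent array reports a value for every microRNA it carries, whether or not that microRNA is in the sample. After background subtraction, absent ones are left with small, fluctuating signals from scanner noise and nonspecific binding. Feature Extraction flags which signals are distinguishable from background, but importing everything and normalising does not remove the undetected ones.

On arrays spanning 1 to 50,000, a value of 2 is essentially at the floor, and 12 is at best a weak signal. A few units of noise dominate such a ratio: had the vehicle read 6, the rise would be only twofold. By contrast, a change from 2,000 to 5,000 is far beyond background noise yet ranks lower. Sorting by fold change without a detection filter therefore tends to put the least reliable measurements first.

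Nothing later in the procedure corrects this. Pooling three wells averages some biological variation, but leaves one measurement per condition and no estimate of reproducibility. The LNCaP comparison does little to help, because a random fluctuation in PC3 is unlikely to recur in LNCaP, so it survives and looks specific to PC3.

We therefore cannot conclude that the leading candidate responds to atorvastatin, or even that it is expressed. Its sixfold rise could easily be background noise. Real induction from a very low level remains possible, but these values cannot establish it or measure its size.

Return to the detection flags and individual probe signals, keep microRNAs clearly detected in at least one PC3 condition, and rank them again, treating any ratio with an undetected denominator as unquantified. Other members of the thirty may drop out too. Then test the survivors by RT-qPCR in independently treated, unpooled cultures before calling any of them responsive.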